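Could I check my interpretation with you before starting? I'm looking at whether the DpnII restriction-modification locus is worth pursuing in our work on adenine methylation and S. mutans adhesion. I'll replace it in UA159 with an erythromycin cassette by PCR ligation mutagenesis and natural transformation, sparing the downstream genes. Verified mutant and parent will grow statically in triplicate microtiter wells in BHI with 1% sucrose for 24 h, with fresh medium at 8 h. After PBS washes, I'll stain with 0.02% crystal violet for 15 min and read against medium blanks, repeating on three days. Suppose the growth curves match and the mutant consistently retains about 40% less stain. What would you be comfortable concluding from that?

Crystal violet reports the material left after washing, so 40% less stain means less attached biomass. My first thought would be that the mutant just grows poorly, but your curves match and both strains get fresh medium. Uneven washing can shift individual wells, though it shouldn't single out the same strain on three separate days. And with a verified replacement that spares the downstream genes, losing the locus is the most reasonable explanation.

How far does that take us? After 24 hours in sucrose, the signal reflects attachment, glucan production and how well the film holds together, so I'd call the phenotype biofilm formation. You're also removing restriction and modification functions together, so tying it specifically to methylation is the next experiment, for example by restoring the methyltransferase alone. You don't need that answer to decide whether to continue.

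I'd be comfortable saying that deleting the DpnII locus reduces adherent biofilm biomass by about 40% under these conditions, without a detectable growth defect. Yes, that makes it worth pursuing.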